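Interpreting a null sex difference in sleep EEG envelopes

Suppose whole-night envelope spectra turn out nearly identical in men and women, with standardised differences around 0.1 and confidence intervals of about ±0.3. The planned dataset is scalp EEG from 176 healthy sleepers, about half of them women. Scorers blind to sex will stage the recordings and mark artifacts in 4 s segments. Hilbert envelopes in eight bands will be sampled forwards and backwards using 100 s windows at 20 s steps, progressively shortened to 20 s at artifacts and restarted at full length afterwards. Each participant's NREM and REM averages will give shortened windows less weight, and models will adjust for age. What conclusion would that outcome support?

It helps to follow one of your sleepers through the night. She passes through deep NREM early on, then lighter NREM and longer REM periods towards morning, occasionally arousing or turning over. Those movements are marked as artifacts, so they cluster in lighter sleep and around transitions. If you required 100 unbroken seconds, each movement would also cost you the good sleep around it, and her average could lean towards her quietest stretches.

Your sampling largely prevents that. Windows shrink to 20 s as they approach an artifact, and running in both directions covers the sleep on either side. Only clean stretches shorter than 20 s are lost entirely, and these should be a small part of a healthy night. Down-weighting short windows slightly favours settled sleep, but she is still in the stage you intend to measure, and NREM and REM are averaged separately. To conceal a substantial sex difference, the underweighted sleep would have to contain most of that difference, or selection would have to differ between the sexes enough to cancel it across bands and both states. Neither is likely, and reporting retained minutes by sex would document this.

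A 20 s window also cannot resolve fluctuations slower than about 0.05 Hz. The slowest rhythms therefore rest mainly on your full-length windows, but these should be plentiful in healthy sleepers.

You could conclude that, after adjusting for age, healthy men and women have closely similar whole-night NREM and REM envelope spectra in these bands. An estimate of 0.1 with an interval of about −0.2 to 0.4 fits your roughly 88 people per group and argues against differences of half a standard deviation or more. Small differences remain possible, so I would report it as no evidence of a sex difference, with moderate or large effects unlikely.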